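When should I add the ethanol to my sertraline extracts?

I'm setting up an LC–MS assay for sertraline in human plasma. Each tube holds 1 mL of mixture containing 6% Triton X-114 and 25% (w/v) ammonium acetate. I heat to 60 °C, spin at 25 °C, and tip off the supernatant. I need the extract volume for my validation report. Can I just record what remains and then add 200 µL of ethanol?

Best answer: First draw off any aqueous liquid beneath the extract, slowly, using a microsyringe with its tip at the bottom of the tube. Record the volume and add ethanol afterwards.

With 25% ammonium acetate, you may have aqueous liquid both above and below the viscous Triton phase, and tipping only gets rid of the liquid above. Whatever lies underneath would be counted as extract, dilute your sertraline, and carry salt into the instrument. The salt level at which this starts isn't well established, so inspect one of your tubes before pouring.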